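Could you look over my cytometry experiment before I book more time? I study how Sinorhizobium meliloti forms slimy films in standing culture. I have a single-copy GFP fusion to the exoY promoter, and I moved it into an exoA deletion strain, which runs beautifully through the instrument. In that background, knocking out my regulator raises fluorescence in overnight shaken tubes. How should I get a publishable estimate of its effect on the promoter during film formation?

Publishing that shift could credit your regulator with repression that exists only when polysaccharide synthesis is blocked. Having ΔexoA in both strains protects you only if the mutations do not interact, and cytometry cannot remove an interaction. A negligible effect can look about twofold. The evidence is limited to one regulator and promoter in another species, so check yours directly.

First, put the fusion into wild type and the regulator knockout with every exo gene intact. Grow these and your existing pair together in standing culture, using the medium and temperature that give films, because shaking can change the answer.

Collect film and liquid together, disperse thoroughly, and check under a microscope. Gating away many clumps could discard the very cells you care about. Subtract autofluorescence and calculate a mean for each independent culture.

Publish the intact knockout-to-wild-type ratio, its confidence interval and the absolute difference. Then test the interaction by two-way ANOVA on the log means. Keep using ΔexoA for this assay only if the two ratios agree within a narrow interval.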